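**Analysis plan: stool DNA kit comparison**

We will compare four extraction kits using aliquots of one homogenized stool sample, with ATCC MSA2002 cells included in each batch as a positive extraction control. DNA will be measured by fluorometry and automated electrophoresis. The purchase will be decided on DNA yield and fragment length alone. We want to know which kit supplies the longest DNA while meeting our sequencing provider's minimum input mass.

The usual approach is to run every kit on the same material and take the best performer. Its weakness appears when "best" means closest to a single mock's expected composition. In 16S V4 sequencing, at least one MSA2002 lot shows far more *Bacillus* than calculated, even with methods that recover another mock reasonably well. A comparison of that kind calls for mocks from two suppliers.

Here the purchase depends only on mass and length. Both are measured directly, and no expected community profile enters the decision. The ATCC cells serve only to show that a batch recovered DNA, so the ordinary design is sufficient.

1. We will divide the homogenate into twelve aliquots of equal mass, within the input range of every kit, and randomly assign three to each kit. All aliquots will have the same storage and thawing history.

2. One operator will follow each manufacturer's instructions, including a blank and the positive control in every batch. A batch will be repeated if its control yields no measurable DNA or its blank contains appreciable DNA.

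3. We will measure double-stranded DNA concentration by fluorometry. Total yield will be concentration multiplied by recovered eluate volume, and we will also report it per milligram of wet stool.

4. We will size all extracts with the same genomic DNA electrophoresis assay, loading them within its recommended concentration range. For each extract, we will record the length above which half of the DNA mass lies.

5. We will report every replicate, along with each kit's mean and range for both measurements. The conclusions will concern DNA quantity and integrity from this stool.

Among kits that meet the provider's minimum mass in all three replicates, we will buy the one with the longest fragments, using higher yield to break a tie.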